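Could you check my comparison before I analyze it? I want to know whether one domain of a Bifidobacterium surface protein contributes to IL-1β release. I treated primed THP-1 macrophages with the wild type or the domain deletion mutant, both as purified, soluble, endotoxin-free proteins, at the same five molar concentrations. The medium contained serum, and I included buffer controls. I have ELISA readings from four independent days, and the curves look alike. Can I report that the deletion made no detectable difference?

Compare the curves directly at equal molar concentrations, pairing by day, and estimate the mutant-to-wild-type ratio with its confidence interval. Equal input can mislead with whole bacteria, because macrophages may ingest more mutant, especially after serum opsonization, concealing weaker induction per bacterium. That situation calls for uptake measurements, backed by a verified block or matched loads. You added purified proteins, so there is no bacterial load to differ. If both proteins respond above buffer and the curves agree below saturation, report no detectable effect of the deletion across your tested range.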